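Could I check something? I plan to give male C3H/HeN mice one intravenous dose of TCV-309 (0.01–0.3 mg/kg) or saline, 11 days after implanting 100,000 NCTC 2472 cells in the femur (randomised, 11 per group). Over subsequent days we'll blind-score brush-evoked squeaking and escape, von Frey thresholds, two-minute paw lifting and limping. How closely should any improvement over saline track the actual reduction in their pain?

Most of these readouts need the mouse to react, so my first thought is whether a drowsy or weak animal could pass for a comfortable one. For that to happen, TCV-309 would have to depress arousal or movement for days after a single dose of at most 0.3 mg/kg. It's a platelet-activating factor receptor antagonist, and blocking that receptor isn't expected to sedate or relax muscle as an opioid or benzodiazepine might. Any brief effect of the injection should be over before you score. Your measures also differ usefully, since squeaking needs no limb strength, and poor coordination would hardly restore a limping mouse's gait. Sedation is therefore an unlikely explanation here.

Both groups share the surgery, tumour burden at dosing and handling, and you've randomised and blinded. Any improvement over saline should therefore track real pain relief well in direction and time course, although the scores aren't a linear pain scale. Brush and von Frey responses will reflect touch-evoked pain, paw lifting ongoing pain, and limping pain on movement.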